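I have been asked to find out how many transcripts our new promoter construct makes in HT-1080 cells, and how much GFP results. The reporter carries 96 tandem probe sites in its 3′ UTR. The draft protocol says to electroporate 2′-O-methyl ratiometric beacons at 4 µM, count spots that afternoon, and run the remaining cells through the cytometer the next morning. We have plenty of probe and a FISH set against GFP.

That dose worries me. These probes can raise their target's mRNA and protein in some lines from roughly 1.6 µM, so I could credit the promoter with the probe's effect. Detection should plateau lower. I'll titrate 0.05-5 µM, fix at 5 hours, and score the fraction of FISH spots matched by beacons. Good agreement won't exclude inflation, since both count the same RNA pool. I therefore also need RT-qPCR and flow cytometry against cells electroporated without probe, at 24 hours and my readout times. I'll keep the lowest plateau dose that leaves expression unchanged, probably 0.4-0.8 µM.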